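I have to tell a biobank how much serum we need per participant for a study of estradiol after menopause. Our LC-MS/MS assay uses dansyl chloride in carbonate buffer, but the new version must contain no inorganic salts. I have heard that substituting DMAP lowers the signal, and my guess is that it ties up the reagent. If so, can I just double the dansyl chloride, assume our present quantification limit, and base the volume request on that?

I cannot base the request on that guess. The loss is real, at about a third with dansyl chloride and more than half with pyridine-3-sulfonyl chloride, but its cause is unknown. DMAP may tie up reagent, or it may suppress ionization, or it may deprotonate the phenol less well than a stronger base. Leaving aqueous buffer also changes the solvent, which could contribute. Extra reagent is therefore not a dependable fix. Nor is DMAP simply a bad base, since it slightly outperforms quinuclidine with the aryl fluoride MPDNP-F.

Assuming constant noise, two thirds of the signal means a quantification limit 1.5 times as high. If signal also scales with serum volume, I would need half as much serum again. Our isotopic internal standard would correct the concentrations and hide this shortfall.

I can avoid the problem without explaining it. Quinuclidine in acetonitrile gives about the buffer's signal with standards, and it works for dansylating serum extracts. My procedure will be as follows.

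1. I will extract the serum with its internal standard and dry the extract.
2. I will add 20 µL of dansyl chloride at 2 mg/mL in acetonitrile.
3. I will add 20 µL of quinuclidine at 1 mg/mL in acetonitrile.
4. I will heat at 60 °C for 15 minutes and evaporate the solvent.
5. I will dissolve the residue in 40 µL of mobile phase and inject 10 µL.

Dansyl assays commonly have high background and interfering peaks in serum, so the limit I use for planning must come from extracts. The minimum serum volume is the smallest quantifiable amount on the column, divided by the product of the lowest concentration of interest, the extraction recovery, and the fraction injected, which here is one quarter.

I will switch to quinuclidine, calculate that volume, and request enough for one repeat per participant.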